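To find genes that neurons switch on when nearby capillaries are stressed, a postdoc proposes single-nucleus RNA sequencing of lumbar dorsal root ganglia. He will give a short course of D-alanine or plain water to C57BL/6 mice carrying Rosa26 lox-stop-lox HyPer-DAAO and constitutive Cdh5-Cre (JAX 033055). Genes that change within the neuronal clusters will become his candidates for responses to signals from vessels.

Separating nuclei by cell type reveals who responds, but leaves the oxidant's source unresolved. Nearly all lumbar sensory neurons in these ganglia express the enzyme themselves, as do nodose neurons. His candidates could simply reflect peroxide generated inside the neuron.

He should add mice carrying that allele with Tie2-Cre (JAX 008863), where dorsal root neurons lack detectable expression. After verifying activity in ganglion vessels with both drivers, he should treat and sequence the groups alike. Extending this to vagally supplied organs would require nodose staining first. For vascular follow-up, he should prioritize changes shared by both crosses.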